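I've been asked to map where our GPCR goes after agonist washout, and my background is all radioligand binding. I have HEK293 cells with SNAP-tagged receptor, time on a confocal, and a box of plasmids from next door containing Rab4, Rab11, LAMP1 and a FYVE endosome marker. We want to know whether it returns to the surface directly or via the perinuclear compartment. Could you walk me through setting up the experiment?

I'd label surface receptor, stimulate, wash out and follow it against Rab4 (direct return) and Rab11 (perinuclear route). Check that the SNAP tag is extracellular and the markers are fluorescently tagged.

Seed on poly-D-lysine coverslips and transfect one marker per well, about 100 ng in a 24-well plate. Next day, label with 1 µM cell-impermeant SNAP-Surface 647 for 15 minutes at 37°C and wash three times. Give agonist at ten times EC50 for 20 to 30 minutes, then wash into warm medium with antagonist to prevent restimulation. Fix in 4% PFA at 0, 5, 15, 30 and 60 minutes, including unstimulated controls.

For early endosomes, stain endogenous EEA1 instead of using FYVE. FYVE ties up the lipid PI3P and can disperse the perinuclear Rab11 compartment even in dim cells, so recycling could look direct while running at normal speed. This is uncertain in HEK293, so if you use it, compare Rab11 staining with untransfected neighbours.

Take sequential stacks at 63x with fixed settings, choosing dim cells because excess Rab distorts endosomes. Use single-colour controls to check bleed-through, and measure Manders overlap in about 20 cells per condition across three experiments.

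Return within about 15 minutes from Rab4 endosomes suggests direct recycling, while perinuclear Rab11 overlap that clears over 30 to 60 minutes suggests the slow route. Many receptors use both. Rising LAMP1 overlap suggests degradation.

Confirm surface recovery by binding a hydrophilic radioligand to intact cells at 4°C, with cycloheximide during the chase and no unlabelled antagonist. If the route remains ambiguous, test whether dominant-negative Rab4 S22N or Rab11 S25N slows recovery.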